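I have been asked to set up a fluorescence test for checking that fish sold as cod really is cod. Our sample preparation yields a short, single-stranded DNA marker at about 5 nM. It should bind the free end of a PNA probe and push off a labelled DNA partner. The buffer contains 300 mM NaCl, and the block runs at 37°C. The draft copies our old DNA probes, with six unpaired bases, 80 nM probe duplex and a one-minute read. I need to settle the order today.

I should order ten unpaired PNA bases and abandon the one-minute read. Our old probes got by with six because all-DNA displacement levels off there, near 10⁶ M⁻¹s⁻¹. Pushing DNA off PNA is much slower, probably because strong PNA–DNA pairs must be broken. The rate keeps climbing through a ten-base overhang, or toehold, and even then only approaches 10⁵ M⁻¹s⁻¹.

With the probe in excess at concentration R, the time to 90% signal is 2.3/(kR). At 80 nM, I get about 5 minutes optimistically, or 16 minutes if I allow for k = 3 × 10⁴ M⁻¹s⁻¹. After one minute, real cod could look like a substitute.

If the PNA gets too long, I can trim the paired region while keeping it stable. I must also avoid purine-rich or self-complementary stretches.

These rates rest on a narrow set of sequences, and our label may shift them. I will follow pure marker every 20 seconds for an hour, confirm the endpoint separately, and choose the read time from that curve.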